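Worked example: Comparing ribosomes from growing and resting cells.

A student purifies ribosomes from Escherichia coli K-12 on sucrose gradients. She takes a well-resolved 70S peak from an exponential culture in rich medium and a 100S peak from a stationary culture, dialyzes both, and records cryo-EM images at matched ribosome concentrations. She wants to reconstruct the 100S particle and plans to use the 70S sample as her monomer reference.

Images of a gradient fraction record what sedimented together, plus any changes that occurred before freezing. In bacteria with long-form hibernation promoting factor (HPF), those changes can be substantial. Long HPF is a dimer, and a 70S ribosome carrying it can probably capture a second ribosome after collection. Even an exponential-phase 70S fraction may then show many true dimers.

This student's organism, however, is E. coli, which has no long HPF. It builds 100S particles using ribosome modulation factor and short HPF, mainly as growth slows. Her 70S ribosomes carry no spare HPF binding domain, so her choice of reference is sound. The work proceeds in the ordinary way.

1. Screen both samples for ice quality and particle distribution. Expect mostly single ribosomes in the reference, with occasional neighbors in random orientations.
2. Correct beam-induced motion, estimate the contrast transfer function, and reject poor micrographs.
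3. Pick single ribosomes from the 70S images. Remove debris and free subunits by classification, and refine the monomer map.
4. Count dimers (D) and monomers (M) in a subset of the 100S images. The share of ribosomes in dimers is 2D/(2D+M). Some dimers fall apart during handling, so this value applies only to the grid.
5. Pick dimers from the 100S dataset, checking automated picks against the hand annotations. Switch to manual picking if poor centering or contaminating monomers persist.
6. Classify the pairs and retain those with a reproducible 30S–30S contact, allowing more than one conformation. The reference images show what chance proximity looks like at a similar particle density.
7. Refine with a soft mask over one ribosome or subunit, and compare the result with the monomer map.

There is no reason here to search the 70S images for extra dimers or to construct a deletion strain as a control. The stationary sample supplies the dimers, and the exponential sample serves as the reference she intended.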